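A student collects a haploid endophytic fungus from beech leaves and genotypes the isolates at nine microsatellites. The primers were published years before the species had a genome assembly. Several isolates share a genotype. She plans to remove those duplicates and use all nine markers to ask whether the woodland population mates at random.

**1. What must she establish first, and how?**

She needs to know whether nine markers represent nine loci. Primers developed without a genome can amplify overlapping stretches of DNA. She should align them to the assembly and group any nested, overlapping or adjacent markers, remembering that separate contigs do not guarantee independence.

**2. Why is removing duplicate isolates insufficient?**

Overlapping markers travel together through meiosis, so their association persists among unique genotypes. This raises r̄d, the standardized index of association, and can mimic clonality. Among L equally variable markers, m perfectly redundant pairs add roughly m/[L(L−1)/2]. One pair among nine adds about 0.03, or less if the association is incomplete. Collecting more isolates makes false rejection likelier.

**3. How should she run the test?**

She keeps one marker per group, judged by scoring reliability, completeness and then diversity. She rebuilds multilocus genotypes, confirms that the genotype accumulation curve flattens, and only then clone-corrects. She runs poppr's `ia` with 999 permutations on full and corrected data, relying mainly on the latter. Finally, she swaps in the omitted markers to check that her conclusion holds.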